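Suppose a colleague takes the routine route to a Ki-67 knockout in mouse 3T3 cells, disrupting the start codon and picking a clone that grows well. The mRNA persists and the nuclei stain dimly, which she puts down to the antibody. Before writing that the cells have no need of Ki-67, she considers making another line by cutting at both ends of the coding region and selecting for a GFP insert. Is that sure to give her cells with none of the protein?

No, because an intended deletion can turn out to be a rearrangement, even in a GFP-positive clone. The new line is still worth making. Her first clone's surviving mRNA can yield a little real Ki-67, so dismissing the dim nuclei risks presenting partial loss as complete.

She should screen about a hundred clones, confirm the deletion at the locus, verify that the transcript is gone, and inspect overexposed images of the normally brightest cells. She should then stain both lines beside wild type, using only the verified null as the blank, and base her claim on that null's growth.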